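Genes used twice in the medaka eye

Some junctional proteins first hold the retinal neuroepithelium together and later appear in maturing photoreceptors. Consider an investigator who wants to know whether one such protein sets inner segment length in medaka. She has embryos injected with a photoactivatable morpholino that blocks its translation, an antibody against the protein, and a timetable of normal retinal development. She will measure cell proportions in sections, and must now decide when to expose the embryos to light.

Count back about 22 hours from the start of differentiation, and schedule the first exposure there. The freed morpholino prevents only new synthesis, so cells illuminated at the last moment differentiate on their stored protein and look misleadingly normal. With polarity proteins in zebrafish photoreceptors, even ten hours is generally too short, and differentiation at 52 hours requires light near 30.

The lag is poorly established and may differ in medaka. Test neighboring times, select the latest that yields a strong phenotype without disturbing layering, and confirm protein loss at onset with the antibody.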